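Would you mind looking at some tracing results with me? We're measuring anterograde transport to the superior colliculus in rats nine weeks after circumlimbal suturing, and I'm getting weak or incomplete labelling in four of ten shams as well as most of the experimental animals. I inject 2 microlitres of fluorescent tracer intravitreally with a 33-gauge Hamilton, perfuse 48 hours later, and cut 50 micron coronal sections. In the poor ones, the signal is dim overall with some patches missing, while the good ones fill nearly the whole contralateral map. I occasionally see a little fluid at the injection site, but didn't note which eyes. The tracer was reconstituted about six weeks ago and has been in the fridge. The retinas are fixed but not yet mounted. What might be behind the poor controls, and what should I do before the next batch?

Uneven delivery is likeliest, given the dim labelling and occasional reflux. Old tracer ranks lower because some maps fill well, unless the failures were your latest injections. The other real possibility is injured shams, since a loop that merely lies flat can tighten and raise pressure within three to five weeks, even in fully grown eyes.

Mount the retinas first, image them at identical settings, and counterstain for RBPMS.

- A dim or patchy retina with normal cell counts suggests failed delivery.
- A bright retina with a poor colliculus suggests impaired transport, especially with cell loss. Check pressures from week three onwards and look for a flat loop or limbal groove.
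- Failures clustered by processing day suggest fixation or sectioning, so examine neighbouring sections.

For the next batch, use fresh tracer, typically 1% if it's cholera toxin B. Angle the needle behind the lens, inject over 30 seconds and wait a minute before withdrawing. Log reflux and lens contact for every eye, and switch to a pulled glass pipette if leaks persist. Try a few naive rats first, extending to 72 hours if filling remains incomplete. Tie sham loops with visible gaps above the conjunctiva. Even these sometimes tighten, so check pressures weekly against a preset rule, such as at least 80% of readings below 20 mmHg.

Apply the same masked retinal uptake criterion to the experimental animals, because some of their apparent transport loss may be failed injections too.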